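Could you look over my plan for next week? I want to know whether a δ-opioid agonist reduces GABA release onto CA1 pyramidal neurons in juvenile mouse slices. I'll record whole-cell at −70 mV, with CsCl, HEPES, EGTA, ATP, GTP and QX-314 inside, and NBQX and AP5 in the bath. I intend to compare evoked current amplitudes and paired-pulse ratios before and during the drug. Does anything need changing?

Your internal is suitable. Leaving out spermine matters when measuring AMPA currents in these cells, because they grow and opioid enhancement can be hidden. Labs differ on that, so check with and without 100 µM spermine under GABA-A blockade if you later study excitation.

Here, NBQX blocks AMPA receptors and you are measuring isolated inhibitory currents. Collect a stable baseline, monitor series resistance, then apply the agonist. Smaller currents with a higher paired-pulse ratio would support reduced GABA release. Go ahead with your existing recipe.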